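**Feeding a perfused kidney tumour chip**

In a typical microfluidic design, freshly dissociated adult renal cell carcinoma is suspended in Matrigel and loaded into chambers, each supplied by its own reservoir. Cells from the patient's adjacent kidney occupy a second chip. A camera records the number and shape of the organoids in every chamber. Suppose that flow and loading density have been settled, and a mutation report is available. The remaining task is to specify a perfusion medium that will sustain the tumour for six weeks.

The customary choice is a rich medium, trimmed according to the mutation report, but this can favour normal epithelium carried in with the tumour. Intact Wnt and TGF-β pathways seem to call for R-spondin1 and A83-01, yet renal tumours generally manage without them, while normal kidney benefits from both. VHL loss seems to make EGF unnecessary, yet most tumours still need it.

Perfuse from the outset with 50 ng/mL EGF and neither R-spondin1 nor A83-01. Confirm the choice on the device as follows.

1. Load equal cell numbers into tumour and normal chambers.
2. Give each tissue rich medium and versions missing a single supplement.
3. On day 14, calculate the count without each supplement divided by the same tissue's count in rich medium.
4. Drop supplements for which the tumour value stays near one and the normal value falls. Tumour chambers alone cannot reveal this selectivity.

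Then test the omissions together. How strongly they protect a mixed culture is unknown, so check that recovered cells retain the parent tumour's mutations without a falling allele fraction.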